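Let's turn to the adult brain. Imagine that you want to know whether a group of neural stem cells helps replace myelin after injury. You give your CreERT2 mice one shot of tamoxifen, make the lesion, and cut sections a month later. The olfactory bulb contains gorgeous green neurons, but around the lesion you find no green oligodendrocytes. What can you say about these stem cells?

You can say that they make neurons. Oligodendrocytes remain possible, because their ancestors may never have switched the reporter on. Two Rosa26 reporters can differ beyond tenfold in switching, and brightness won't tell you which is better. In embryonic lung, Wnt2-CreERT2 marks many more cells with modest-looking EYFP than with dazzling mTmG.

Your driver might rank them differently, so test it. Give littermates carrying either reporter the same dose, count labeled cells per live cell, and repeat over several litters. Then revisit the lesion with whichever reporter recombines more often.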